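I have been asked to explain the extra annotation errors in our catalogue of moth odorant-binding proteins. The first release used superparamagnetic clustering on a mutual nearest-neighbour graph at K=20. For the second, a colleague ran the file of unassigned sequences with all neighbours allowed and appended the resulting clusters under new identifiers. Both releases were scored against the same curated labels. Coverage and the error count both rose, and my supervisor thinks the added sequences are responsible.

Before agreeing, I should ask whether the older assignments could have worsened. That happens when everything is reclustered at a much larger K. Established families gain edges too, which probably blurs their boundaries, and they can supply most of the new errors while the newcomers are largely right. In that case I would raise K in stages and freeze each stage's assignments.

Here, though, only the unassigned sequences went into the second run, and their clusters were stored separately. Every original cluster has the same members and therefore the same majority label. The reference labels are also unchanged.

The change in error count equals the change among sequences clustered in both releases, plus errors among those gained, minus former errors among those lost. My first and last terms are zero, so my supervisor is right.

I will score the appended clusters in the ordinary way, counting false positive and false negative labels, and report those counts beside the coverage gained. Then we can decide whether the additions are accurate enough to keep.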